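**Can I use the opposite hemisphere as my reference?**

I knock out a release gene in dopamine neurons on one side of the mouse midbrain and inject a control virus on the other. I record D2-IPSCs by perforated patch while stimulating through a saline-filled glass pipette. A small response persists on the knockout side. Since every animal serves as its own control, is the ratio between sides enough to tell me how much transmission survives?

Pairing still leaves that ratio too high. Your pipette also stimulates intact norepinephrine axons, which activate D2 receptors and may supply about half the knockout side's current while contributing only a minor share opposite. On both sides, record a baseline, suppress those axons with 1 µM UK14,304 for about eight minutes, and average three settled peaks. Then switch to 1 µM idazoxan, looking for recovery to exclude rundown. Divide the knockout side's mean amplitude in UK14,304 by the control side's, keeping hemispheres paired when bootstrapping mice, and show the untreated ratio too.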